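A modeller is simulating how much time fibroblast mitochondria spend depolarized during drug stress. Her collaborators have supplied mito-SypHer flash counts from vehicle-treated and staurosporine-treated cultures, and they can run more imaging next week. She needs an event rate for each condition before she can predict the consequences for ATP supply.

Suppose a cell undergoes N transient depolarizations in T minutes, and K of them alkalinize the matrix detectably. SypHer shows only those K events, so the supplied rate is

K/T = (N/T) × (K/N).

The simulation needs N/T. Substituting the flash rate assumes that K/N, the coupling, stays near one. Yet apoptotic stress can lower coupling while depolarizations become more frequent, and a knockout can almost erase flashes while depolarizations carry on. At a coupling of one third, her input would be threefold too small.

N therefore needs its own measurement. The collaborators should record 20 nM TMRM concurrently with SypHer, at one frame per second or faster. They obtain N by marking abrupt, reversible TMRM losses without consulting the pH channel, counting each synchronous region once. They obtain K by checking those regions for a SypHer rise above noise within about a frame of onset. They should report N/T and K/N per cell, and she should model with N/T.

This relationship has not held uniformly across labs, so they should test whether untreated cells reach roughly 90% coupling.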